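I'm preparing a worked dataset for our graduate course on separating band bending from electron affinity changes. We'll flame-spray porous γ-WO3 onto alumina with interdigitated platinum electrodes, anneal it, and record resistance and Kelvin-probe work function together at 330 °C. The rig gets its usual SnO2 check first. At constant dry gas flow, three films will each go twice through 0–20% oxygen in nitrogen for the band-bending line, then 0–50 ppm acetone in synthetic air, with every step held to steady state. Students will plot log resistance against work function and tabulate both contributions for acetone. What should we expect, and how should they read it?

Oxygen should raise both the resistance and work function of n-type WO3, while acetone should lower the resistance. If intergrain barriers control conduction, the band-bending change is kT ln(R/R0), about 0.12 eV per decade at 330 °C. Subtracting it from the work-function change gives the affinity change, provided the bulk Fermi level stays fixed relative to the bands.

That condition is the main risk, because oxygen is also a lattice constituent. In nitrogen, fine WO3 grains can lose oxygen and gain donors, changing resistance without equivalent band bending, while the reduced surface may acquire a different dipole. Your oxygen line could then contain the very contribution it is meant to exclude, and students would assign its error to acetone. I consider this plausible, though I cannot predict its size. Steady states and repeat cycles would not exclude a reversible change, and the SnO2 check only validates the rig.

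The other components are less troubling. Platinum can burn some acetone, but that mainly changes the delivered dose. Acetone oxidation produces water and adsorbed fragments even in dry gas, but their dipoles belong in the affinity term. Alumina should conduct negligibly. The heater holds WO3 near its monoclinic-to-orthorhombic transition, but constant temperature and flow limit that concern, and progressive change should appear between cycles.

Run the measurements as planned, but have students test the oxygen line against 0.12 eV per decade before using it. That test needs the whole series, because they must ask whether an invalid reference could also pass it. A few neighboring points on almost any smooth curve look straight, and their slope might match by accident. If a changing dipole opposes the band bending, the full relation could even turn back on itself, making the calculated affinity depend on which points were chosen.

Have them plot resistance and work function separately against every oxygen step. The reference is usable only if both rise reversibly and log resistance is linear in work function, with a physically plausible slope. If it fails, they should present those data without a fitted line.

Acetone is measured at constant oxygen, so it may still give a straight plot of its own. Students can compare that slope with the ideal value, remembering that a dipole contribution proportional to band bending would also leave it straight. Without a validated reference, the worked answer should report the acetone slope and explain why the two contributions remain unseparated.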